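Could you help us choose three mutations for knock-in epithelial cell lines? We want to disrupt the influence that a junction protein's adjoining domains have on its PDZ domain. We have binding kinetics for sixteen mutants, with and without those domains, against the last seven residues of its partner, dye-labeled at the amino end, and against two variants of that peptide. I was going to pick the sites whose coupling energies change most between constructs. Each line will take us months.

A coupling energy is a property of everything in the complex, including the peptide and its dye. Your largest distal signals could therefore vanish with a longer tail, even if it binds equally well and both variants agree. Settle that before editing cells.

1. Order natively extended peptides of about fifteen residues with your existing substitutions. Test your shortlist and a few uncoupled sites in both constructs.

2. Obtain Kd as koff/kon, pairing phases from one conformation.

3. Calculate RT ln[(Kd of protein mutant × Kd of peptide mutant)/(Kd of wild-type pair × Kd of double mutant)]. It is negative when the combined loss of binding exceeds additivity.

4. At each length, subtract the isolated domain's value from the larger construct's. Replicate, propagate errors, and discount gaps below about 0.2–0.3 kcal/mol.

5. Choose knock-ins from sites where the gap persists. If the maps converge, you may have fewer than three worth making.

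How often maps converge is poorly known, so your shortlist may also hold up intact.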